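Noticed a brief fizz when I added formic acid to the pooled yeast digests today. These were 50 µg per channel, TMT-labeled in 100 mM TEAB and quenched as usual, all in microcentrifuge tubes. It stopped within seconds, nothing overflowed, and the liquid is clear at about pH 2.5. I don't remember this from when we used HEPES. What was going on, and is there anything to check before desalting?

The fizz was carbon dioxide, and it is normal. TEAB is triethylammonium bicarbonate, so adding acid converts the bicarbonate to carbonic acid, which escapes as CO2. HEPES contains no bicarbonate, which is why you never saw it before. The peptides and their TMT labels are unharmed, and since nothing overflowed, you have no reason to expect losses.

A clear solution at pH 2.5 is ready for desalting. Vortex briefly, open the cap to vent, and spin down any droplets thrown onto the lid. This also releases dissolved gas that could form bubbles in the C18 bed. If you measured the pH before mixing thoroughly, confirm that it is still 3 or below.

The main thing to check is the acetonitrile carried over from the TMT reagent. Labeling reactions often contain 20 to 30%, enough to let peptides run straight through C18. If you haven't already removed it, dry the pool in a vacuum concentrator and redissolve it in 0.1% TFA, or dilute with 0.1% TFA until acetonitrile is below about 3 to 5%. Recheck the pH after redissolving.

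Size the cartridge for the whole pool. Ten channels give 500 µg and eighteen give 900 µg, so a 50 to 100 mg C18 cartridge is suitable, whereas a StageTip would be badly overloaded. Condition with acetonitrile, equilibrate with 0.1% TFA, load slowly, wash with 0.1% TFA, and elute with 50 to 70% acetonitrile containing 0.1% formic acid. Keep the flow-through until you have confirmed recovery.

Next time, add the acid in small portions with the cap open and plenty of headspace.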